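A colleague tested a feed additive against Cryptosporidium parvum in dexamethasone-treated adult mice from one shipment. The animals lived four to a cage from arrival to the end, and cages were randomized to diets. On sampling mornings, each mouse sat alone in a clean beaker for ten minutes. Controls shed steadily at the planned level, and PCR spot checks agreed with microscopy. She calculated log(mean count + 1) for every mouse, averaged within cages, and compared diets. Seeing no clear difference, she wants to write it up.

Her reading is sound, and she can go ahead. When a treatment shows no benefit in this model, it is worth asking whether the controls had enough infection to reveal one. That becomes doubtful when immunosuppressed adults live alone throughout the experiment, which can leave many without detectable oocysts and sharply reduce output.

These mice lived in fours the whole time. Their minutes in a beaker were ordinary sample collection, and the controls reached the intended shedding level. There is no reason to blame isolation or to repeat the work under different housing.

The analysis also fits the design. Diets were assigned to cages, and she used cages as the replicates while keeping every mouse in the averages. She should report the estimated difference with its confidence interval, the number of cages per diet, and the housing and collection methods. The conclusion is that no reduction in shedding was detected at this dose, with the interval showing how large a benefit remains compatible with the data.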